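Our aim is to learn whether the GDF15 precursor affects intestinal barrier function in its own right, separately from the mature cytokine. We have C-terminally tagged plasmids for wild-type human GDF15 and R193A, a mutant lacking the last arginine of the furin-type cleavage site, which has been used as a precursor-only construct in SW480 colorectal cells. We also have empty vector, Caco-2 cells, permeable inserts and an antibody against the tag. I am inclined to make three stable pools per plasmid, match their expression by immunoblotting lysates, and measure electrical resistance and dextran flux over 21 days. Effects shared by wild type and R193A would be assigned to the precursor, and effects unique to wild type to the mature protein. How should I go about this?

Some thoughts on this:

The comparison depends on R193A producing no mature GDF15. Furin and related convertases cut after short arginine-rich motifs, and the GDF15 junction contains a cluster of arginines that offers overlapping motifs. Removing one arginine can therefore reduce or shift cleavage without abolishing it. The outcome also depends on which proteases the host makes, so behaviour in SW480 need not carry over to Caco-2 cells differentiating for three weeks. If the mutant is still cut, both constructs supply mature cytokine, and a shared effect could be wrongly credited to the precursor.

Lysate blots would probably miss this. Cleavage occurs late in the secretory pathway or outside the cell, and the mature dimer is readily released. Lysates could thus show almost pure precursor while cytokine accumulates in the medium. The C-terminal tag stays with the mature domain, however, so the existing antibody can distinguish the two forms on a reducing gel, at roughly 35 to 40 kDa and 13 to 15 kDa, depending on the tag.

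Endogenous GDF15 matters less, because it is also present in the empty-vector pools and would mainly blunt an effect of added cytokine. Integration effects are likewise a small concern, since each pool averages many insertions and three independent pools reveal the remaining variation. Neither calls for a redesign.

Residual cleavage is a substantial risk, although not a certainty, and it should be settled before making the stable pools. Transiently express all three plasmids in Caco-2 and blot concentrated conditioned medium beside lysates, using diluted wild-type medium to establish the detection limit. If R193A releases mature protein, replace it with a mutant disrupting the whole arginine cluster and test that in the same way. Then run the barrier experiment with the validated construct, repeating the blot on apical and basolateral media from differentiated monolayers. Shared effects support a precursor function only if mature protein is absent or negligible in the mutant's media.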